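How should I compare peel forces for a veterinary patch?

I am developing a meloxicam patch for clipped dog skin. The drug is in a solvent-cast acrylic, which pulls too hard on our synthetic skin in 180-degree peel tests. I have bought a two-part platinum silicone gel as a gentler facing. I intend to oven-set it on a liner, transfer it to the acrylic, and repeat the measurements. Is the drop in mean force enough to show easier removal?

A low force could make a failing patch look gentle. Silicone cured on a liner bonds poorly to acrylic, so your instrument may record the layers separating while the gel stays on the synthetic skin. Cure the gel on the matrix itself, where the liquid probably wets and anchors before it sets.

1. Prepare an even matrix and get its residual solvent below 1%, since both affect curing. Try one hour at 80 °C, then measure what remains.
2. Let it cool and tape it flat, drug side up, to a heat-tolerant carrier such as paper.
3. Combine the silicone components 1:1 in a centrifugal mixer, or stir and degas. Allow about 30 minutes of working time at 25 °C.
4. Spread the mixture with a knife wider than the matrix, aiming for 15–20 mg/cm². At 10 mg/cm² success depends on the process, and thinner coats risk coming away.
5. Heat for 20 minutes at 80 °C or 10 minutes at 100 °C.
6. Punch equal discs from coated and uncoated matrix. Divide their mass difference by the disc area to get the coat weight, and adjust the gap. A gap of 400–600 µm gives very roughly 10–20 mg/cm², depending on the coater and underlying layers.
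7. Roll low-density polyethylene onto the cured surface as a liner, and cut your strips.
8. Press them onto the test skin, peel, and inspect both surfaces. Smears or transferred gel mean you should recheck drying, thickness and cure. Compare mean forces only once removal is clean.

These starting values are for Liveo MG 7-9850 over DURO-TAK 87-2852 with pirfenidone, so check your gel's instructions. Evidence for the lamination problem is limited, and a few laminated strips will show whether your materials share it. Confirm that meloxicam allows a full cure, and assay its content and release after heating.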